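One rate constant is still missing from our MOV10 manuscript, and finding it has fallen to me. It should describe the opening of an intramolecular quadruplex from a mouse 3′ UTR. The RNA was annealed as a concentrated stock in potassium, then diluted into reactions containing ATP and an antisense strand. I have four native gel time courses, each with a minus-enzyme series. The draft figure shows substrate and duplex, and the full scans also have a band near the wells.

I could fit the duplex, but whose rate would that be? Concentrated annealing favors intermolecular quadruplexes. If the high band is one, it could generate all the duplex while our intended substrate sits untouched. I need the full scans.

I will verify the bands against protein-free folded RNA, a duplex marker and a lithium-annealed sample, where the high band should weaken. Then I will divide each by all the RNA in its lane and plot every fraction from time zero, controls included.

The intramolecular fraction, m, is what matters, and its unfolding is 1 − m(t)/m(0). If m consistently drops beyond the minus-enzyme series, I will fit it to c + A·exp(−kt) and give the apparent k with m(0). The high band gets its own fit, and comparing both losses with the duplex gain will identify the supplier.

If m is constant, there is no rate to publish for it. I will write that unfolding was undetectable and check activity on a two-tetrad RNA. Precedent is too sparse to predict which outcome I will get.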